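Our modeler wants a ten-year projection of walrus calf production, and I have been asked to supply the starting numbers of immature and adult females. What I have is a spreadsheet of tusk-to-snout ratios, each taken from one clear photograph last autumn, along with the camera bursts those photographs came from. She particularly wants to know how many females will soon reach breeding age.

A projection built straight from this sheet could promise a wave of new breeders who are already adults. Unnoticed tilt shortens tusks in photographs, pushing older females into the 3–5-year group. I need to reopen every burst, compare its frames and remeasure the tusk where it lies squarest to the sight line. If bursts are missing, I'll supply broad classes and warn her that even these probably overstate immatures relative to adults. The error rate is too poorly known for a blanket adjustment, so I'll track how our own assignments shift.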